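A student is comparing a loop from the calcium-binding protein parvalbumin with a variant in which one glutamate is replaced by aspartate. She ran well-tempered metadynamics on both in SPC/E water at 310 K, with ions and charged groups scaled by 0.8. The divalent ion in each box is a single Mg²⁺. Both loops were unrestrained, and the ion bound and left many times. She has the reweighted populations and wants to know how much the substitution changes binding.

The usual approach is to keep one scaling factor and subtract the two binding free energies. Its flaw appears when Mg²⁺ is compared with Ca²⁺. A factor of 0.8 describes Mg²⁺ acceptably but can underbind Ca²⁺ to carboxylate, creating a false preference of about 3 kJ/mol. Each ion then needs its own calibration against acetate.

Here, both boxes contain Mg²⁺. No calcium parameter enters either result, so the student should keep 0.8 and proceed as usual.

1. Begin with what the runs sample. The ion moves between the loop and the solvent, and reweighting gives the equilibrium populations Pb and Pu. Use the same definition of binding for both loops, such as an ion–carboxyl carbon distance below 0.4 nm.

2. Remove the effect of box size. The odds Pb/Pu fall as the accessible unbound volume Vu grows, so the association constant is (Pb/Pu)(Vu/1.661 nm³). The denominator 1.661 nm³ is the volume per molecule at 1 mol/L.

3. Convert concentrations to activities by multiplying by γcomplex/(γion·γsite). At low ionic strength I, a species of charge z has log₁₀γ ≈ −0.52z²√I.

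4. Take the logarithm and multiply by −RT, which gives ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

5. Calculate ΔΔG° = ΔG°(variant) − ΔG°(original). A positive value means that the substitution weakens binding. The loops carry the same charge, so their activity terms cancel at equal ionic strength.

6. Estimate the sampling error from independent runs, and check that moving the cutoff leaves the conclusion intact.

She can report this difference as the predicted effect of the substitution on Mg²⁺ binding, treating it as unresolved if it is comparable to the uncertainty.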